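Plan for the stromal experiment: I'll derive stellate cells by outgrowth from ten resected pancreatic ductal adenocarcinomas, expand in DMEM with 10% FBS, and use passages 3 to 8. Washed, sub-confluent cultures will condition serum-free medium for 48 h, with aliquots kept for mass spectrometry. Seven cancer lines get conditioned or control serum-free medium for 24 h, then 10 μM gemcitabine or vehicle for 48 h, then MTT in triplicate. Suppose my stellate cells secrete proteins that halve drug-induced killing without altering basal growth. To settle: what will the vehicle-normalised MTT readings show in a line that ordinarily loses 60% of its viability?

Outgrowth from tumour tissue can bring along epithelial cells, which would add their own secreted proteins. To matter, they would have to persist in quantity, but primary pancreatic carcinoma cells generally fare poorly on plastic in DMEM with serum, and stellate cells rapidly outgrow them. By passages 3 to 8, carryover should be negligible, and it is unlikely to recur across ten independent isolates.

Halving the killing takes the loss from 60% to 30%. Gemcitabine wells should therefore read about 70% of their matched vehicle wells with conditioned medium, against 40% with control medium, a 1.75-fold higher signal. With basal growth unchanged, the two sets of vehicle wells should read alike.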